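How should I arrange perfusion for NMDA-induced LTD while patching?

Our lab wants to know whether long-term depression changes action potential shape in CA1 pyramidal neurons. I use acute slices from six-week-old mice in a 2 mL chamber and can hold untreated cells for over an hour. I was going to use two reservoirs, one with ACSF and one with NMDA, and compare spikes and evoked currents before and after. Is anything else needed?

Add a third reservoir containing the antagonist APV, and use it to end the stimulus. With washout alone, some neurons depolarize and never recover. At 3 mL/min your chamber needs two minutes for 95% exchange, and NMDA remaining in the slice probably keeps driving receptors whose magnesium block has been relieved. Dropping those cells could skew your sample toward resistant neurons.

1. Prepare carbogenated ACSF with, in mM, 125 NaCl, 25 NaHCO₃, 1.25 NaH₂PO₄, 3 KCl, 25 glucose, 2 CaCl₂, 1.3 MgCl₂ and 1 sodium ascorbate. Make both drug solutions in it.
2. Prime all three lines and match their delays, so APV enters just as NMDA delivery stops.
3. Take your baseline at 32°C and 3 mL/min.
4. Give 20 µM NMDA for 3 minutes.
5. Go straight to 100 µM APV for 5 minutes, with no rinse between. This is the key step, and it still permits LTD.
6. Finish the hour in ACSF.

Expect a large depolarization and a few minutes of firing, followed by a lasting return to near rest. Evoked currents should end up roughly a third smaller, with little decline in controls. Recovered cells may fire less during long steps.

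Run time-matched controls with only the APV step, which should not move resting potential. Threshold can rise and the upstroke can slow just from prolonged recording, so compare changes between groups. For specificity, keep APV present throughout induction, which should prevent LTD.

During pilots, count cells that fail to repolarize in each group. If you keep losing them, check when APV really arrives. If you get no LTD, look for early arrival or carryover.

The washout problem is a qualitative observation, and the individual benefits of APV, magnesium and ascorbate haven't been measured. Plain washout has worked in cultures and juvenile field recordings. Also, NMDA receptor responses will be masked until APV clears.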